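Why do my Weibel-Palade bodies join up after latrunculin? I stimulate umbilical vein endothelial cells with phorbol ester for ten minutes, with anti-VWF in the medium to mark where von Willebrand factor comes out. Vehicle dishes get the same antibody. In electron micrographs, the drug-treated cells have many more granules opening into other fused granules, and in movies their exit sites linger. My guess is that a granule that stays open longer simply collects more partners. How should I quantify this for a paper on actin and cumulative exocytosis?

First repeat it without antibody during stimulation. Anti-VWF traps the cargo, and this can combine with weakened actin-driven expulsion to produce an effect that neither has alone. With cytochalasin E, expect cumulative events to stay near the usual tenth, but to approach half if antibody is also present. A normal-looking antibody control therefore proves little.

Lingering is not a sufficient explanation either. Actin disruption alone can leave granules open for minutes while neighbouring sites stay separate. More probably, trapped cargo stalls clathrin-mediated retrieval, leaving fusion machinery on the granule.

1. Run vehicle and latrunculin, each with and without antibody during stimulation.
2. Fix, then label external VWF with antibody and 10 nm gold, without permeabilising.
3. In serial sections, score the fraction of fused granules clearly touching another granule. The drug's own effect is drug minus vehicle without antibody. Subtract that from drug minus vehicle with antibody to get the interaction.
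4. Count clathrin-coated buds connected to each fused granule in at least one section, ignoring uncoated tubules. Expect buds on roughly a quarter of control granules and on most where cumulative fusion is marked. Extra buds can mean slower scission.
5. Block retrieval with 25 µM Dynasore, added 15 minutes beforehand, and separately by AP-2 depletion. Confirm that transferrin uptake is blocked. Both should raise cumulative fusion. Compare fractions, since AP-2 depletion increases granule number.
6. Check fusion order by imaging fluorescent VWF live without antibody. Estimates will be lower because emptied granules become invisible.

If the increase survives without antibody, this artefact does not explain it, although latrunculin may itself impair release or retrieval. These proportions rest on limited evidence from one cell type and stimulus, so rely on your own four arms. Contact is only a proxy for fusion, and the build-up of fusion machinery has not been shown directly.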